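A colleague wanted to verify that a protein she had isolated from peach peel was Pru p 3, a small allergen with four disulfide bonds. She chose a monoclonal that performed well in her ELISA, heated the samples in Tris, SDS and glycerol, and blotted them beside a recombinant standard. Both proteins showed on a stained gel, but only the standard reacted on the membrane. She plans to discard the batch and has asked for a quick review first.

She should keep the batch, because she has not shown that this blot can detect the natural protein. Her buffer had no reductant, and neither four disulfides nor a working ELISA establishes that as the right choice. The standard does not settle it either. The peanut antibody 1C4, for instance, recognizes unreduced recombinant Ara h 2 yet can miss the natural protein from roasted peanuts altogether until it is reduced.

Whether her antibody behaves similarly is unknown, and some antibodies do need intact disulfides. To find out, she should divide each preparation between buffer with DTT, at 75 mM final, and buffer without it. After 10 minutes at 95 °C, she should load 2 µg per lane on duplicate gels, leaving a gap between treatments. One gel is for Coomassie and the other is for the monoclonal blot. A further blot with polyclonal serum would help confirm that the allergen is there.

She should then adopt whichever treatment reveals the peel protein at its expected size. Such a band supports identity even if the other treatment shows nothing.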